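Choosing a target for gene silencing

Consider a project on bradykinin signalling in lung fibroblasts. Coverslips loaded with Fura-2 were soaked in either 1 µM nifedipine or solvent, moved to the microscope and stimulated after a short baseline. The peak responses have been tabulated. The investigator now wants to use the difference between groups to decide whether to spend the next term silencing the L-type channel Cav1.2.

A peak measured from baseline depends on everything that happened before that baseline was taken. Nifedipine itself can raise cytosolic Ca²⁺ in lung fibroblasts, even at 1 µM. An elevated starting level or depleted stores could then shrink the bradykinin response without any channel being blocked. The evidence for this action is limited, so check it in the cells at hand before choosing a target.

First establish whether functional channels exist. Apply about 50 mM KCl in place of equimolar NaCl, followed by bradykinin. If only bradykinin works, Cav1.2 is a poor candidate.

Next, image fresh cells for two minutes without drug and throughout five to ten minutes of light-protected nifedipine, with parallel solvent runs. Calculate ΔR = R − R₀ for each cell, where R is the background-corrected 340/380 ratio and R₀ is its pre-drug mean. A rise beyond solvent and noise disqualifies the tabulated comparison, and a structurally unrelated blocker must be screened instead.

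Silencing is well motivated when depolarisation evokes entry and a blocker with no effect alone reduces both that entry and the bradykinin response.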